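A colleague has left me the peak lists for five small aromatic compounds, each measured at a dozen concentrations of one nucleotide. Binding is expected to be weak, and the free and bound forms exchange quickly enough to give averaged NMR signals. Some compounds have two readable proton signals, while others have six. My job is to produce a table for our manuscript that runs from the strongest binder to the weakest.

In simple 1:1 binding, every proton on a molecule reports the same bound fraction, so all should share one Kd. Their fitted values can nevertheless scatter enough to scramble my table, often because some signals move very little or almost linearly. Neither picking one nor taking a plain mean protects me.

I'll start with all the resolved, nonexchanging protons and mark each compound's blind spots. Each gets an exploratory fit to δ = δ₀ + Δδmax·f, with f = L/(Kd + L) for excess nucleotide L. Should Kd come close to the compound concentration P, I'll need f = [S − √(S² − 4PL)]/(2P), taking S = P + L + Kd.

Then I'll see which curves approach a plateau. A compound with only straight traces stays unranked, because all I know is Δδmax/Kd. A few hundred reruns, with altered initial guesses and one point randomly deleted, will flag fragile fits. That scatter would flatter my precision, so I'll bootstrap the intervals.

The main judgment comes from graphing log Kd against each proton's maximum observed movement. If disagreement is confined to slight or unbending responses, I'll fit one Kd per compound across its protons, which lets the large shifts dominate. The per-proton range gets its own column.

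If large, saturating responses conflict, they get separate rows as apparent constants. I'll watch for log Kd differences whose intervals miss zero and for trends in the joint residuals. Rival 1:1 stacking arrangements wouldn't explain that, though multiple occupancy could. Any outlier or early plateau also sends me back to check pH, metal binding and the reference.

For the order itself, I'll sample the bootstrap distributions about 10,000 times and tally the ranks. Then I'll redo the ranking with each proton excluded, paying particular attention to the two-signal compounds. Any pair that swaps is reported as probe-dependent, with the proton identified.

I can't assume pooling is validated for these compounds, so I'll ask for a different kind of measurement on whichever comparison the manuscript leans on.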